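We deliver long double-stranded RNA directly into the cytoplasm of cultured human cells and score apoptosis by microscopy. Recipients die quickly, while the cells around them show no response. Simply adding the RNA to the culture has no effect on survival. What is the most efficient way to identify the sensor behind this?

Most people would start by deleting cytosolic sensors one at a time. That overlooks the recipients' own endosomes, which neither control excludes. In HeLa, endosomal signalling through TRIF becomes deadly once PKR blocks translation and cFLIP stops restraining caspase 8.

Check your line by deleting PKR, TRIF and both, then scoring death throughout hours 3 to 24. Separately, inhibit acidification with 20 mM ammonium chloride for six hours before delivery, confirming that stress granules still form. Finally, apply external RNA with and without selective PKR activation, since testing it alone understates its contribution.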